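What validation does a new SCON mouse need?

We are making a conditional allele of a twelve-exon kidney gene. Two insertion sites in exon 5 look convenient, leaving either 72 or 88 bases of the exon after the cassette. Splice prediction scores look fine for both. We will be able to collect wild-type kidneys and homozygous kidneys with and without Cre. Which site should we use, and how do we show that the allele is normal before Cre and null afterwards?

Most people would start with a stock qPCR assay near the gene's end, but that can look normal despite defective splicing. Call the exon portion after the cassette B. The cassette's strong donor can splice directly to exon 6, removing B from some transcripts before Cre and, at an affected locus, essentially all afterwards. Prediction scores can miss this. Steps 1 and 5 matter most.

1. Take the 88-base site, after confirming that losing B creates an early stop. Losing 72 bases preserves the frame while removing the cassette's stops, so the protein might still work.

2. Run RT-PCR on all three groups, pairing an exon 4 primer with primers in exons 6, 7 and 8. Skipping gives the wild-type length minus 88. Retention adds 189 bases before Cre or 55 afterwards. Finding the retained remnant does not exclude skipping, and a primer inside B cannot detect skipping.

3. Sequence faint bands as well as strong ones. A full-length product shows only that some normal message exists. Extra bands also present in wild type suggest native isoforms.

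4. Look for rare retention with a cassette primer, including a synthetic positive template and controls without reverse transcriptase. A product connecting the cassette only to B could be excised RNA.

5. Run qPCR across both the B–exon 6 junction and a distant junction. Subtract reference-gene Ct from target Ct, then subtract the wild-type mean of that difference to get ΔΔCt. Report 100 × 2^(−ΔΔCt) percent. A lower B value supports skipping. Before Cre, that suggests partial impairment, so phenotype both wild-type and Cre-negative controls. After Cre, leftover distant signal is compatible with a null if B is absent and the frame shifts. Confirm protein loss if possible.

Experience with artificial introns is mixed, and the frequency of skipping across genes is unknown, so let these checks establish what your allele does.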